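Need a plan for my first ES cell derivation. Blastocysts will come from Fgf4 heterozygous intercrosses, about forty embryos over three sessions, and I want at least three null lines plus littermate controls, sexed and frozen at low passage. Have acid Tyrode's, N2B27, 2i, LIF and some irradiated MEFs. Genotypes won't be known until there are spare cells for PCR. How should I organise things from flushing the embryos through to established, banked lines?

Derive every embryo separately in N2B27 with 2i/LIF (1 µM PD0325901, 3 µM CHIR99021, 1,000 U/ml LIF) and genotype later. Forty should include about ten nulls.

Plate MEFs the day before. Flush uteri at E3.5, remove zonae briefly in acid Tyrode's, rinse and place one embryo per well. Leave undisturbed for two days, then half-change medium on alternate days.

At days five to seven, dissociate outgrowths with Accutase onto fresh MEFs. From here I would add 10% ES-qualified fetal bovine serum to every line, since nulls can slow markedly in prolonged serum-free 2i/LIF. Expand to six-well plates, keeping slow growers, and freeze three vials per line in 10% DMSO around passage three or four.

Passage a sister well twice on fibronectin without feeders before Fgf4 and Sry PCR, because MEF DNA makes nulls look heterozygous. Bank sex-matched nulls and controls after chromosome counts, mycoplasma testing and a trial thaw. Remove serum at least a day before experiments.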